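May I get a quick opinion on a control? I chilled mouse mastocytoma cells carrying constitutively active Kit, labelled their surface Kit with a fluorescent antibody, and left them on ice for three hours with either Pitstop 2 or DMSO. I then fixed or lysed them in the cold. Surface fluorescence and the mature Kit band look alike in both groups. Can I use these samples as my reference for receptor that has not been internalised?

You can use them as planned. At 37 °C, Pitstop 2 alone can redirect active Kit into raft-dependent uptake and degradation, which is the reason for adding filipin. That response varies between laboratories, so check the mature band in any future warm incubation. These cells stayed on ice, where both uptake routes are effectively stopped, so a second inhibitor would add nothing. Subtract the background fluorescence, set each cold sample to 100% surface label for its own treatment, and carry on with your usual analysis.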